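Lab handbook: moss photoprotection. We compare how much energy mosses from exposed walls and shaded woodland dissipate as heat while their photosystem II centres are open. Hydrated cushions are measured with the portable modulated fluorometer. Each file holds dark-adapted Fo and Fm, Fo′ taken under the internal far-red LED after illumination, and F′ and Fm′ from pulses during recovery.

1. Measure g = signal with far-red on / signal with it off, using an inert fluorescent standard. Internal far-red can brighten the measuring light, inflating Fo′ and hiding non-photochemical quenching (NPQ).
2. Divide far-red readings by g. Then subtract photosystem I fluorescence (try around 30% of Fo) from all readings, because it also masks quenching.
3. Calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo.
4. With centres reopened, regress Fm/F′ − 1 on NPQclosed = Fm/Fm′ − 1 for each cushion. These nearly simultaneous readings provide a check, since the slope should match NPQopen/NPQclosed.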